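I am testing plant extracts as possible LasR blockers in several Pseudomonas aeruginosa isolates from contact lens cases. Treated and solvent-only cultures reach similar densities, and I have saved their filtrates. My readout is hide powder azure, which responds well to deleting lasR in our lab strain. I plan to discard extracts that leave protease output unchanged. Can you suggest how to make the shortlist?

Hide digestion can stay high in some strains even when LasR is lost entirely, so you could discard a working blocker despite your good laboratory control. Shortlist on casein and elastin instead. Assay density-matched filtrates on skim milk agar and with Elastin-Congo Red, converting readings through dilutions of each isolate's solvent-only filtrate. Keep extracts that lower both, whatever hide powder shows. Also add extract to untreated filtrate to detect direct enzyme inhibition. This advice extrapolates from limited evidence in mutants, so check it against knockouts in your own backgrounds if available.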